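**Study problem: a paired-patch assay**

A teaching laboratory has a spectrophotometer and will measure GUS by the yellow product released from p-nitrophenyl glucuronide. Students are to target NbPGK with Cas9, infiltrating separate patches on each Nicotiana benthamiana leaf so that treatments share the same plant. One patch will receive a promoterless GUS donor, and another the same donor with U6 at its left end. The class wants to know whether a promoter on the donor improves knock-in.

**1. If the two patches give equal activity, does the promoter fail to help?**

No. That result applies to one placement. In infiltrated N. benthamiana leaves at NbPGK, U6 gives no detectable gain at the donor's left end but raises reporter signal about fourfold at the right end. Pairing patches reduces variation between leaves, yet it cannot reveal the effect of a construct that is missing. Reading GUS by absorbance leaves the underlying biology unchanged.

**2. How should the class run the experiment?**

Use three patches per leaf, for promoterless, forward left-U6 and reverse right-U6 donors. Build each with 1-kb arms, an in-frame, intron-containing GUS reporter and two flanking guide sites for release. Introduce synonymous changes at guide sites within the arms, and clone all three into the same Cas9 and guide vector.

Bring each Agrobacterium suspension to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. Incubate for 3 hours at room temperature. Infiltrate four- to six-week-old plants, keeping the patches apart and rotating their positions between leaves.

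After two days, pool matching patches from three leaves of each plant. Measure the blank-corrected rate of color formation at 405 nm per unit of protein. Divide each U6 donor's rate by the promoterless rate from the same plant, and perform three independent experiments.

**3. Must the class know why the ends differ before choosing a donor?**

It need not. Transcription running back through the donor may open the duplex, or the added sequence may shield that arm, and the question is unsettled. Comparing both ends identifies the better donor under either explanation. The class should expect a ratio near one for the left end and a clear rise for the right. It should then keep U6, take the right-end donor into regeneration and sequence both junctions in the resulting plants.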